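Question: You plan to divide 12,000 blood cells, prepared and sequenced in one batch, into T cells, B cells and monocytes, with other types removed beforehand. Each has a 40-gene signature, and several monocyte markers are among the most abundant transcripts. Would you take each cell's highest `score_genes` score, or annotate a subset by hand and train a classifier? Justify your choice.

Model answer: Batch effects are the familiar concern, but there is only one batch.

The signatures do differ in abundance, and a score influenced by such a side property can favour one candidate unfairly. In `score_genes`, highly expressed markers are poorly matched by their binned controls, so every list has an offset. To change a label, however, the offsets must outweigh the true gap between scores. That happens among related states, such as naive and memory B cells, which can all receive one label and need expression-matched controls.

T cells, B cells and monocytes are distinct lineages. Their markers are largely on in one and off in the others, so the gaps are wide and ordinary scoring labels them well. A classifier would add work for little gain. I would run `score_genes` and take the highest score.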